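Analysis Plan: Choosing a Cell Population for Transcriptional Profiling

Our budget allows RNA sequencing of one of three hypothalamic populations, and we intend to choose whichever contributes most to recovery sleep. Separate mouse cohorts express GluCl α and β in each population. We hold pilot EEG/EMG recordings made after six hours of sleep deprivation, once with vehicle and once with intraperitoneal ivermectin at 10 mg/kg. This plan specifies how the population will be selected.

The usual ranking would use sleep lost under ivermectin relative to vehicle, but that difference includes the drug's own action. At 10 mg/kg, ivermectin can increase wakefulness and lower NREM and REM sleep without silencing anything. An irrelevant population could thus qualify for sequencing, and a wake-promoting role could be hidden. The pilot will therefore not determine our choice.

We will add β-only surgical controls for each target and evaluate 5 mg/kg first, since 2.5 mg/kg may be insufficient. These values have limited support and supply no correction factor. We will accept a dose only if electrophysiology confirms silencing in two-subunit mice and control confidence intervals exclude sleep shifts large enough to affect selection. Controls will be checked both undisturbed and after deprivation, because sparing normal sleep does not guarantee normal recovery.

All groups will then receive vehicle followed by ivermectin at the same circadian time, with identical deprivation and four days of recording analyzed by day and phase. For each population, we will subtract the control ivermectin-minus-vehicle change from the two-subunit change. Sequencing will go to the largest resulting reduction in recovery sleep, provided that the group × treatment interaction supports it.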